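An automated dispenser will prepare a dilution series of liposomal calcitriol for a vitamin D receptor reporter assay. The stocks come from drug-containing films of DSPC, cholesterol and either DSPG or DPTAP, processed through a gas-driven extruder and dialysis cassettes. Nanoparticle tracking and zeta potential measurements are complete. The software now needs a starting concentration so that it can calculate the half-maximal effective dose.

Entering the input concentration would inflate the half-maximal dose about fiftyfold. Each well receives input concentration × retained fraction / dilution factor, so omitting retention shifts the entire curve. For DSPC with cholesterol, that fraction is roughly 0.02 at either charge. Substituting unsaturated DOPC lifts it to roughly 0.6 while scarcely altering size or zeta potential, so neither measurement reveals it. Prefer DOPC unless the membrane must be rigid. Because these fractions are only lightly established, assay each dialyzed stock by reversed-phase chromatography and enter that concentration.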